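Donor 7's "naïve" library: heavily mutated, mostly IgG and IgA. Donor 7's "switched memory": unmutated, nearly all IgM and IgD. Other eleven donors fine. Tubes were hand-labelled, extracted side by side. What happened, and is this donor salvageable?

The two tubes were almost certainly swapped, and the donor is very likely salvageable. Each library looks just as the other should, whereas contamination or a poor sort would give you mixtures. Hand-labelling is the likeliest culprit, followed by transposed indices or a sample sheet error.

I would check in this order:

1. Compare the sample sheet with your bench record of index assignments. If the error is there, correct it and demultiplex again.
2. Look at the sort report and original tubes. Collection positions may reveal the switch, and if you sorted many more naïve cells, reversed RNA yields would be supporting evidence.
3. Confirm that both libraries belong to donor 7, since other donors were extracted alongside. Their inferred germline V alleles should agree, and neither should share appreciable numbers of identical heavy chain junction nucleotide sequences with another donor.
4. Plot mutation frequency by isotype against the other eleven donors. The presumed naïve library should sit near zero with few expanded clones, while switched memory typically centres around 5 to 8%. A substantial second population would suggest mixing as well.

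If those checks pass, correct the labels in your metadata, leave the raw files untouched, and report the reassignment. Run the main analysis with and without donor 7. Unless you find independent evidence of the swap, leave this donor out of any test of whether the subsets differ in mutation or isotype, because you used those features to assign them.

If you find mixing or a donor mismatch, remake the libraries from leftover RNA, provided the error came after extraction. Otherwise, re-sort a spare vial or proceed with eleven donors. Next time, use printed labels with a different cap colour for each subset.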